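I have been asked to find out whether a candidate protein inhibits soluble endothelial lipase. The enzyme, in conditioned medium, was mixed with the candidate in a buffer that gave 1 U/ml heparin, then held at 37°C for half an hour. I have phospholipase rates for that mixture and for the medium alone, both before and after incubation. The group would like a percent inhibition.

I am missing a control: enzyme with the same heparin, warmed equally long, without the candidate. Heparin at this dose can shorten the enzyme's half-life from roughly 25 minutes to 15, which after half an hour resembles 40% inhibition. Dividing by starting activity won't fix that, because the gap develops during incubation. I'll repeat the run with that control and report 1 − (rate with candidate and heparin / rate with heparin alone). Evidence for the faster decay is limited, so I'll also compare my new control with heparin-free enzyme.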